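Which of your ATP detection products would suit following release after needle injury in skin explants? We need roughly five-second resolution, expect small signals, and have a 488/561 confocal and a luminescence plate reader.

I'd start with a non-lytic luciferin and luciferase assay on your plate reader, since it suits small signals and needs no transduction. I don't have a product list to confirm a specific item, but these are the formats to look for.

1. For overall release, choose an ATP determination kit with separate enzyme and substrate, usable in physiological saline. Avoid viability reagents, which lyse cells. Start with about 100 µL per well in a white plate, using phenol red-free buffer containing magnesium. Integrate for one second and read only two or three wells per cycle.

2. To see where ATP spreads, use the fluorescent sensor GRAB-ATP1.0 at 488 nm, with a red reference at 561 nm, at one frame per second. It must be expressed in the tissue, which is difficult through intact skin.

3. If expression is impractical, place the explant against cultured cells expressing the sensor, although they will report only ATP that escapes.

Rest explants for 30 to 60 minutes and wash gently, because cutting and pipetting both release ATP. Include a sham and standards from 1 nM to 1 µM in the same buffer. If signals are weak, try 100 µM ARL 67156 to slow breakdown.

Ejecting the plate to injure the tissue loses the first several seconds, so choose imaging if onset matters.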